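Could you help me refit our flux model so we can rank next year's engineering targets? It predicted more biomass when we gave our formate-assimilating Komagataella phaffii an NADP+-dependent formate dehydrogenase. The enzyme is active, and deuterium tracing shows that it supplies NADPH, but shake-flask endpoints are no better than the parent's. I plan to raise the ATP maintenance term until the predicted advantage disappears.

Hold off on refitting, because that adjustment could wrongly remove every NADPH target from your ranking. Formate inhibits complex IV, and extra NADPH may add enough reactive oxygen species (ROS) to erase a real gain. Neither tracing nor your model shows that cost.

First, grow three independent clones of each strain with 10 mg/L butylated hydroxytoluene or matching acetone alone, reducing the dose if the parent suffers. Passage repeatedly beside carbon-free controls.

Next, divide the treated engineered/parent biomass ratio by the untreated one, and estimate a confidence interval on the log scale. You need a value above one, plus a treated engineered strain that outgrows the treated parent.

If you get both, confirm with six hours of 10 µM menadione in preculture. Then retain the NADPH limitation, represent stress separately, and rank cytosolic superoxide dismutase and glutathione reductase highly.

Support for this effect is narrow and reports conflict, so measure ROS too. If they stay high, postpone the fit. If they were never elevated, or fall without better growth, explore ATP supply and assimilation.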